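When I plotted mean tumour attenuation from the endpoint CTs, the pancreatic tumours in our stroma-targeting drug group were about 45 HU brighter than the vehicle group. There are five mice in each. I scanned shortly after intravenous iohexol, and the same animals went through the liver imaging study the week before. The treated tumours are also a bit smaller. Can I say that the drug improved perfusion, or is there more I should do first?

Not yet. The treated tumours may simply have retained more of last week's liver agent. Fenestra LC can accumulate in pancreatic tumours, at least in KPC mice, and remain visible about a week later, whereas intravenous iohexol clears within minutes and may barely enhance them. Other long-lived agents need checking too.

1. Check which agent was given, and look at any pre-iohexol images. A bright spleen and liver, or bright tumour patches or rim, suggest carryover. Uptake is slow, so a dark tumour soon after last week's injection doesn't exclude it.
2. Subtract each tumour's same-day pre-iohexol value. Without those images, scan any remaining mice before and after injection, or repeat in contrast-naive animals.
3. Check injection timing, and normalise enhancement to the aorta.
4. Compare viable tissue only, since larger vehicle tumours may contain more dark necrosis, and plot each mouse against tumour volume. A bright rim also raises a small tumour's mean more.

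If the difference survives, report increased enhancement, because iohexol also reflects permeability and extracellular space. Claiming perfusion needs dynamic imaging or injected lectin with CD31 staining.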